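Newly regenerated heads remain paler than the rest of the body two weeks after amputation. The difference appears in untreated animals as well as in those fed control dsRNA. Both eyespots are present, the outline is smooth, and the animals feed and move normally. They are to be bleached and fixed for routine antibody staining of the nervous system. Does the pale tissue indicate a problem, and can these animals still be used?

The pale tissue is normal, and you can use the animals. In planarians, body pigment returns more slowly than the eyes and brain, often taking three to four weeks or longer to match the old tissue. Your untreated animals look the same, and two eyespots, a smooth outline and normal behavior all indicate healthy regeneration. Bleaching removes the pigment anyway, so there is no reason to wait.

Your usual protocol should work, with a few points in mind:

- Starve the animals for about a week to reduce gut background.
- Fix before bleaching, and keep mucus removal brief because new tissue is delicate. A common starting point is 5% N-acetylcysteine for 5 minutes, then 4% formaldehyde for 15 to 20 minutes. Use Carnoy's fixative if your antibody prefers it.
- Bleach under bright light, typically overnight in 6% hydrogen peroxide in methanol. Judge completion by the darker trunk, and give all groups the same time.
- Compare animals of similar size and regeneration stage, since the new brain may still be growing.

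If you want to locate the boundary between old and new tissue later, photograph the animals before fixation, because bleaching erases that landmark.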